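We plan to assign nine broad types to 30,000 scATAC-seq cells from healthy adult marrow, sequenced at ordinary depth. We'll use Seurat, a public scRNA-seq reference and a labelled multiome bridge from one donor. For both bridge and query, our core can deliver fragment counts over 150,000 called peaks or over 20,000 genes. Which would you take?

The choice is between many bins with almost nothing in them and fewer bins that are better filled. Splitting preserves distinctions in principle, but when each object supplies few counts, which bins get hit is largely luck. Lumping can then gain more in stability than it gives up in detail.

Peaks are your nearly empty bins. They look attractive because they cover distal enhancers, and because a bridge doesn't require ATAC and RNA to share features. But choosing them risks more mislabelled cells.

I'd take the genes. In healthy marrow, gene activity can give noticeably lower error for broad types, including with Seurat's bridge method, which was built around peaks. Sparsity probably explains this, although that hasn't been shown directly.

Ask the core to count over the gene body plus 2 kb upstream, and use the same gene definitions and normalization in both datasets. Don't discard the bridge: calculate its ATAC reduction from the gene matrix, and project your query into that. As the supporting evidence is slim, hold out some multiome cells and compare the two inputs by mean per-type error, bearing in mind that a single batch can't reveal batch effects.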